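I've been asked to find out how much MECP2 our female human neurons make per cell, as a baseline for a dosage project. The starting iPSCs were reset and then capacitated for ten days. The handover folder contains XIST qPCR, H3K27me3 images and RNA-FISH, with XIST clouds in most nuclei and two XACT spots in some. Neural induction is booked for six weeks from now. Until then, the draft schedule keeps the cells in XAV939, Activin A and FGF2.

My number is only a useful baseline if one MECP2 copy stays silent, so the six-week wait matters most. The scheduled medium, XAF, sounds cautious because it carries on inhibiting Wnt, yet I could lose much of the XIST in that time. Any resulting reactivation could inflate my estimate.

I'll bank the cells now, thaw them close to the booking and expand them briefly in E8, on Geltrex in 5% oxygen. E8 delays erosion but cannot undo it, so switching later would be no rescue. This preference hasn't been established across lines, which means I need my own checks.

Every few passages I'll compare XIST qPCR with the handover value. Before induction I'll stain for H3K27me3 alongside XIST and XACT RNA-FISH. Nuclei without either cloud or domain count as eroded. The double XACT spots don't trouble me where both marks remain, as newly silenced chromosomes sometimes retain XACT.

Finally, I'll confirm by nascent RNA-FISH that the neurons transcribe MECP2 from one allele before I report any amount.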